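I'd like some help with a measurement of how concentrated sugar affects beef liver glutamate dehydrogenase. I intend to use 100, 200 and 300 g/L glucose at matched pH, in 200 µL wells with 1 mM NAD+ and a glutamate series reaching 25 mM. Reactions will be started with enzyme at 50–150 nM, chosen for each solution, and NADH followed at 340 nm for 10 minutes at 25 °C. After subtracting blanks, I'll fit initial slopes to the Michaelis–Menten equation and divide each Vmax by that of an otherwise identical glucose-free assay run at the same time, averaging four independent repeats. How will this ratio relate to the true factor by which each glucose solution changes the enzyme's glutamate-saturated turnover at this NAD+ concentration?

The first concern is that enzyme concentration varies threefold between solutions. Glutamate dehydrogenase hexamers associate into larger assemblies, and concentrated solutes can favour this, so a glucose effect could depend on enzyme loading. However, each Vmax is divided by a simultaneous control containing the same amount of enzyme, so the direct dependence cancels. Any remainder would require turnover per site to change with loading, and to do so differently in glucose. Even counted as hexamers, 50–150 nM is only about 0.02–0.05 mg/mL, where association is limited, and association has little effect on intrinsic activity anyway. Loss to the well walls should also be minor at these concentrations.

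Glucose is also a reducing sugar, so it can glycate lysines and react with glutamate. That chemistry generally takes hours to days at 25 °C, whereas the enzyme is added last and observed for ten minutes. Background absorbance is removed by the blanks, and changes in meniscus shape or NADH absorptivity should amount to a few percent at most, which would matter only for a very small glucose effect. Greater viscosity and lower water activity may alter turnover, but both belong to the effect being measured.

Finally, glucose could shift the glutamate Km enough that 25 mM no longer approaches saturation. With a Km of roughly one to a few millimolar, it would take a severalfold increase to make Vmax poorly constrained, and fitting each series separately accommodates smaller shifts. Accumulating products will bend the traces, but using the early slopes addresses that.

The ratio should therefore be a good estimate of the true factor by which each glucose solution changes glutamate-saturated turnover at 1 mM NAD+, within experimental scatter. A ratio of 0.6 means about 40% slower turnover, and no correction for the different enzyme concentrations is needed.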